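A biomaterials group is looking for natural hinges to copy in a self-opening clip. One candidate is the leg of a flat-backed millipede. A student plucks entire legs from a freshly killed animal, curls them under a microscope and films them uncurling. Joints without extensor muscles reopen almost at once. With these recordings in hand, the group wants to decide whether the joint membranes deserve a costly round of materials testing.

**Question 1. Do the films show that the membranes are good springs?**

No, they establish only passive extension that needs no pressure from the trunk. Where the coxa, the segment nearest the body, is strongly constricted, a plucked leg can stay full of hemolymph without a clot or clamp. Curling it pressurizes the fluid, which then forces it straight. Local pressure is the likely explanation in a millipede until opened legs have been tested.

**Question 2. What should the student do before any membrane is sent away?**

She should work in buffered saline with fresh specimens killed in ethyl acetate vapor, which leaves muscles flaccid. Ethanol fixation shortens them. After examining the opening of the coxa, she should film similar bends at every stage.

She first tests a leg on the body, with and without extra trunk pressure. She then detaches it with the coxa and bends it repeatedly, numbering the trials, because a steady loss of speed may reveal a leak.

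The next two stages matter most. She removes the coxa and looks for sudden slowing, such as a nearly instant return now taking seconds. She then cuts through the middle of the segments on both sides of one joint and tests it with the ends open. Finally, if that joint still extends, she slits its ventral membrane without harming the dorsal hinge and tests it again.

**Question 3. Which outcome would justify the expense?**

The membrane is a good candidate if the isolated joint opens quickly and stops doing so once the membrane is slit. If the leg slows without its coxa and the isolated joint stays folded, extension is probably mainly hydraulic. Each candidate species needs its own series, since whole legs can look alike while working differently.

Support for this procedure comes from only a few animals, and cuts can injure the joint. The group should confirm its choice by measuring torque over a range of angles at set pressures, because timing alone cannot divide the force between fluid and tissue.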